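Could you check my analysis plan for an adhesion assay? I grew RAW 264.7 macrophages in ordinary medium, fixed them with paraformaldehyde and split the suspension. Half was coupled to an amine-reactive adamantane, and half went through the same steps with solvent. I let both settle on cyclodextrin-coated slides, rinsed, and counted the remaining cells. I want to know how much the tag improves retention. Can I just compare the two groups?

Your cells were fixed before they met adamantane, and that settles it. Living RAW 264.7 cells fed an adamantane sugar become activated, raising CD11b, F-actin and adhesion without any cyclodextrin. Those experiments need tag-only and sugar-only controls to separate activation from recognition. Fixed cells cannot mount that response, so go ahead with your comparison. Divide retained cells by applied cells for each slide, subtract the solvent group's fraction from the tagged group's fraction, and report the mean difference with a confidence interval across independent preparations.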